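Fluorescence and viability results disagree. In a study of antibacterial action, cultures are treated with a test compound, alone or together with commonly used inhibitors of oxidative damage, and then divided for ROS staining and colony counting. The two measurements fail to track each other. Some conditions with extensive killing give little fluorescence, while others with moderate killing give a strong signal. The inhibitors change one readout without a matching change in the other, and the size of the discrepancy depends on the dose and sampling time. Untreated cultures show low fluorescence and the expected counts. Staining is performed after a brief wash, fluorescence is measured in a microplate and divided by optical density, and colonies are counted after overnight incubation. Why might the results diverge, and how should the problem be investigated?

The likeliest explanation is that the fluorescence is reporting dye handling as much as ROS, and that oxidative damage accounts for only part of the killing. I would consider these causes in order.

1. Membrane damage and altered efflux change dye loading. Mildly injured cells accumulate dye, while badly damaged cells leak it or fail to activate it. Check with an oxidation-insensitive analogue.
2. Optical density counts dead cells and shifts with lysis or filamentation. Use flow cytometry with a permeability stain and unstained controls.
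3. The assays sample different moments. Washing can miss a brief burst, while cells keep dying on agar. Preload the dye, sample early, and plate with and without catalase or pyruvate.
4. The inhibitors have other effects. Thiourea and bipyridyl can slow growth or suppress probe oxidation directly, so run inhibitor-only and cell-free controls. With a membrane-active compound, bipyridyl that is harmless alone can also raise both signal and killing. This may not apply to your compound, so check both readouts in co-treated cells at two chelator doses. Lack of rescue is inconclusive unless the signal falls to baseline.
5. Compound carryover or clumping lowers counts. Wash before plating, inspect the cells, and check that counts scale with dilution.

Start with one flow cytometry time course, at perhaps 0, 10, 30 and 60 minutes, using two doses, matched counts, and peroxide-treated and heat-killed controls. Signal that precedes permeabilisation and survives the loading correction deserves following up.

To test causation, compare killing anaerobically and in catalase/peroxidase-deficient or overexpressing strains. If the dye remains erratic, use an OxyR reporter at sublethal doses.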